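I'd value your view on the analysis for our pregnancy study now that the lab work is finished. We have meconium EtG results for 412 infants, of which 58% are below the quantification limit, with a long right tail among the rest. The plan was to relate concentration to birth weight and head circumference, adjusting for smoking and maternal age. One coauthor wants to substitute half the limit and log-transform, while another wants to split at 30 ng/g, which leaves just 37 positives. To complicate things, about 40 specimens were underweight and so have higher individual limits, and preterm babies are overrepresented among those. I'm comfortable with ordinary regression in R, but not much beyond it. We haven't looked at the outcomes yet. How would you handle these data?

I'd use a two-part exposure term in ordinary linear regression. Substituting half the limit gives 58% of infants an invented value, which would be higher for the underweight specimens and could build prematurity into your exposure. Splitting at 30 ng/g discards most of the information, but makes a useful secondary analysis for comparison with other studies.

1. Create one variable for whether EtG was quantified. Create another equal to log2(concentration/standard limit) for quantified results and zero otherwise.

2. Express both outcomes as z-scores for sex and gestational age. These measure growth, so report gestational age separately, since alcohol might also affect the timing of birth.

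3. Fit lm(weight_z ~ quantified + log_etg + smoking + maternal_age), and likewise for head circumference. The EtG coefficients estimate the step at the limit and the change per doubling above it. Test them jointly using anova() against the model without either.

4. Keep underweight specimens with quantified results as they are. Only those below a raised limit are ambiguous. Count them as unquantified, then refit with them set at their individual limits, and again without them. Don't make exclusion the main analysis, because it selectively removes preterm babies.

5. Plot the residuals and check whether a few very high concentrations drive the slope.

If those refits change the conclusion, ask a statistician for multiple imputation that respects each specimen's limit and includes the outcomes, gestational age and covariates. Standard Tobit regression won't do this, as it handles censored outcomes rather than predictors.

For an easily read table, or if the slope is clearly nonlinear, use three groups: unquantified, quantified below 30 ng/g, and 30 or above. Expect a confidence interval of roughly ±0.35 SD when comparing the top and bottom groups, so a null result won't exclude a modest effect.

Before opening the outcomes, name the primary one and have both coauthors agree to a dated plan.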